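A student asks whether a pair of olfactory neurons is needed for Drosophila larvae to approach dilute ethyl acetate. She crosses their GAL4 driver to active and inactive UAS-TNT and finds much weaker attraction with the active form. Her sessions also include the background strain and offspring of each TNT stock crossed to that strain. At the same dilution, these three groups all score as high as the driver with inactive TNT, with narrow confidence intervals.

**1. What is the usual comparison, and its flaw?**

It compares active with inactive TNT under one driver. This misleads when the active strain weakens attraction by itself, in which case you need a dose where driverless carriers respond normally.

**2. Does that apply here?**

No. Her active stock crossed to the background strain has no driver, and those larvae are normally attracted.

**3. How should she proceed?**

She keeps her dilution and analyzes as usual. If silenced larvae score significantly below both the inactive-TNT and driverless active-TNT controls, the data support a requirement at that dose.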